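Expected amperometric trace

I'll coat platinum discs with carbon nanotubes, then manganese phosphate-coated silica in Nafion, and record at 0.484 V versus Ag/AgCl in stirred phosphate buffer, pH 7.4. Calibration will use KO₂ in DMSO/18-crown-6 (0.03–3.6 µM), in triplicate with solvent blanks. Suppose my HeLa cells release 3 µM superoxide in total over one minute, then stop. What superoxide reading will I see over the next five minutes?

Let's first follow the superoxide. Calibration by additions assumes a stable analyte, but at pH 7.4 superoxide dismutates with a rate constant of roughly 200,000 per molar per second. Releasing 3 µM over a minute gives us a peak of only about 0.3 to 0.4 µM. That falls to roughly 0.04 µM a minute after release stops and 0.01 µM after five, or lower with manganese catalysis.

We are left with up to 1.5 µM hydrogen peroxide. On plain carbon it would give little current, but platinum oxidises it well at this potential, and neither porous nanotubes nor Nafion excludes it. Since peroxide soon outnumbers superoxide about a hundredfold, even 1% relative sensitivity would matter. Our KO₂ standards also turn into peroxide, which solvent blanks cannot reveal.

We should therefore expect a rise followed by a persistent or slowly falling, mostly peroxide signal, although real superoxide is nearly gone. If we calibrate on settled steps, it could read near 3 µM, less whatever peroxide the cells remove. We should test peroxide standards and aged KO₂, add catalase to see whether the plateau collapses, and count only dismutase-sensitive current as superoxide. Switching to glassy carbon should reduce the interference.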